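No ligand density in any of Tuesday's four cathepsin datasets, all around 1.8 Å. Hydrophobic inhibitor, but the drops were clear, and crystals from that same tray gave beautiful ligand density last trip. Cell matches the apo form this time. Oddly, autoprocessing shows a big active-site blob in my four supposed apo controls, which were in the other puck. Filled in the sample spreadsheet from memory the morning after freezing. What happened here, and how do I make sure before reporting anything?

Most likely the two pucks were swapped, either in the spreadsheet or during loading. Four empty "complexes" and four occupied "controls" is just what that would produce, and the apo cell fits too. Treat it as provisional until you've checked both the density and the sample trail.

- Match the puck IDs and positions in the beamline log to anything recorded at freezing, such as notes, photos or pin barcodes. Loop sizes and crystal shapes in the centering snapshots can also help.
- Compare all eight cells with last trip's complex and your apo reference. If the forms differ, the supposed controls should match the complex.
- Refine all eight against the same ligand-free model and inspect the difference maps before building anything. The blob should show your inhibitor's distinctive features and last trip's pose, rather than fitting cryoprotectant or an active-site blocker used in purification.

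If those agree, you probably have four good complex datasets and four good controls. Keep the raw filenames and original spreadsheet, add a dated correction with the evidence, and tell anyone using the data.

If the density or provenance remains ambiguous, collect one or two fresh crystals from each tray before reporting, or check washed crystals for inhibitor by mass spectrometry. Next time, log each pin as it enters the puck and photograph the puck ID beside the sheet.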